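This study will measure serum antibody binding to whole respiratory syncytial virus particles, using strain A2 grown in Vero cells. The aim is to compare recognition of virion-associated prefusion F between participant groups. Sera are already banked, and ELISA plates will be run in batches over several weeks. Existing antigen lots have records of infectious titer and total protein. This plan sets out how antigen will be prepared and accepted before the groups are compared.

Rationale. Neither existing record establishes F conformation. Prefusion F can be scarce after sonication and is almost gone from unfixed A2 after three days at 4 °C. An untreated working stock could therefore hide group differences and confound them with assay date.

Primary requirement. Antigen will be scraped and clarified cold, without sonication, measured immediately, and either used or placed in fixative that day. Aged lots will not be salvaged, because refolding is irreversible. Harvest time will be selected by the index below, with sampling beginning around 60 hours after infection.

Index. Lots and a stabilized prefusion standard will be titrated in a sandwich ELISA whose capture antibody competes with neither prefusion-specific AM22 nor conformation-independent motavizumab. At a linear-range absorbance chosen for each detector, we will calculate C = standard concentration × sample dilution factor. The index is C(AM22)/C(motavizumab), and C(motavizumab) represents total F.

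Preservation. Fresh material will undergo a formaldehyde series, including an untreated control, for 12–24 hours at room temperature. The series will include 0.05% and extend beyond the expected window of 0.016–0.18%. Continued decay is expected at or below about 0.01%, and loss of binding by both detectors at or above about 0.27%. We will select the center of the range retaining a high index and total F. Percentages will be recorded as formaldehyde, not formalin. Lots will be dialyzed into 550 mM sodium chloride, because low ionic strength may promote refolding, and stored at −80 °C. Inactivation will be verified separately.

Acceptance. Fresh, aged and fixed aliquots will be monitored throughout the testing period. Selective loss of AM22 binding, with a normal standard curve, will be classified as conformational loss. Loss of both signals will prompt investigation of overfixation, antigen recovery and capture. Affected plates will be repeated.

Limitations. The expected window has little replication, so our own series will govern. The index supports no conclusion about infectivity or vaccine safety.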